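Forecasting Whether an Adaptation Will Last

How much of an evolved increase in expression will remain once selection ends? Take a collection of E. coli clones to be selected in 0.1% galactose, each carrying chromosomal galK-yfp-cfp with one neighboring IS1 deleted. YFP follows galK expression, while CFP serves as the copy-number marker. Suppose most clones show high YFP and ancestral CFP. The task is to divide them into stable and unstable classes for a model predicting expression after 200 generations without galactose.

The forecast depends chiefly on which clones carry extra copies, because tandem duplications are lost far more readily than point mutations revert. It is tempting to place every clone with ancestral CFP in the stable class. Under these conditions, however, some clones amplify galK with no rise in CFP, despite the IS1 deletion. Their duplications probably end before the marker. Counting them as promoter mutants overstates how long the adaptation will last.

Classify the clones from their DNA before withdrawing selection. Grow each candidate and an ancestral-looking sibling overnight in the evolution medium, extract genomic DNA, and sequence the promoter. Run triplicate qPCR for galK and a distant reference gene, including the single-copy ancestor. For each primer pair, plot Ct against log10 DNA input across a dilution series and calculate E = 10^(−1/slope). The Pfaffl ratio is then:

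Copies = E_galK^(ancestor Ct − clone Ct) / E_ref^(ancestor Ct − clone Ct)

Set aside clones with neither change to search for upstream or trans-acting causes. Enter clones with raised dosage in the unstable class, and those with one copy and an altered promoter in the stable class.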